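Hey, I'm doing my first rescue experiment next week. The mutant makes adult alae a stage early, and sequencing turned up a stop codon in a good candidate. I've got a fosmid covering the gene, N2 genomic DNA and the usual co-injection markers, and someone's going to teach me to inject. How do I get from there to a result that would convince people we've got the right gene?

Aim for rescue in at least three independent lines, then show that the candidate alone is responsible, since fosmids usually carry several genes.

1. Check the fosmid by digest or end sequencing. Also amplify the gene from N2 with a proofreading polymerase, including roughly 3 kb upstream and the whole 3' UTR, which often controls timing.
2. Mix fosmid at 10 to 20 ng/µl, or PCR product at 5, with a fluorescent marker such as myo-2p::mCherry at 2.5. Add carrier DNA to 100 ng/µl total. Avoid rol-6, which twists the alae. Leave out scm::gfp and mlt-10::gfp too, as they can suppress early alae, at least in lin-42 nulls.
3. Spin the mix for ten minutes to prevent clogs, then inject 20 to 30 young adults. If the mutant is fragile, inject N2 and cross the arrays in.
4. Single fluorescent F1s and keep those that transmit. Make marker-only control lines too.
5. Score early L4s by DIC, staged by vulva and gonad. Compare about 30 carriers with 30 nonfluorescent siblings per line, recording alae before checking fluorescence.

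You want early alae to disappear only in carriers of the gene. If rescue is weak, check that a promoter-only array doesn't do the same, since extra promoter copies might mimic rescue. If rescue fails or lines are sick, try a lower dose or more flanking sequence before abandoning the candidate.

Rescue by the gene alone, plus a second allele or a CRISPR recreation of your stop, should convince people. Practice on spare N2 first, as early attempts often kill the worms.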